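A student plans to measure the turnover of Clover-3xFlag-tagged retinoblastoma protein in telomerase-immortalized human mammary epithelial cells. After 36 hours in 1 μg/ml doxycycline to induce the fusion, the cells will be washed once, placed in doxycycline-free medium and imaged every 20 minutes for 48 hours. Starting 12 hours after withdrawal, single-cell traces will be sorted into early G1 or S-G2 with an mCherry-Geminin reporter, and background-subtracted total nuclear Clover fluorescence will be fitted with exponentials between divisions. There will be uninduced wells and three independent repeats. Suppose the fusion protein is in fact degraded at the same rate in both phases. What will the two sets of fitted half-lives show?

The main way to get a false difference would be continued production of fluorescent protein. Leftover doxycycline, surviving mRNA and maturing Clover all offset decay, and would flatter whichever phase was sampled earlier. However, 12 hours should cover Clover maturation and most transcript decay, and asynchronous cells supply both phases throughout the movie. A single wash could leave some induction, but that would tend to lengthen both estimates. A large phase bias would need substantial lingering synthesis, which you could spot by comparing early and late traces within one phase.

The protein can also leave the measurement without being degraded. Growth dilutes it, but total nuclear fluorescence is insensitive to that, and fitting between divisions excludes the halving at mitosis. Nuclear re-entry could flatten the first few G1 frames, so start once the nucleus has re-formed. Rb is otherwise predominantly nuclear in both phases, and its looser chromatin binding after phosphorylation matters little in intact cells. Bleaching adds a similar small loss to both sets, and nuclear pH changes too little to affect Clover appreciably.

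Expect the two sets of half-lives to overlap, with similar medians and probably more scatter in the shorter early G1 traces. The method should not manufacture a substantial phase difference.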